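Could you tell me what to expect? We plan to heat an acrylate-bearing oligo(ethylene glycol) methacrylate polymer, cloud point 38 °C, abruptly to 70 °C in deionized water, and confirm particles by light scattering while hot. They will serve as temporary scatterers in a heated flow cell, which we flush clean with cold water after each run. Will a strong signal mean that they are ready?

You are judging particles by their presence, which overstates success whenever the job demands a further step. Immunologists meet this when B cells give an early signal to a cytokine but never complete the response.

For this polymer, that further step would be crosslinking. Heating it in water with a dithiol and amine can give convincing particles that dissolve on cooling, which is why permanent nanogels are made by dripping all three from THF into hot water.

Your particles, however, need only scatter while hot, exactly what you are measuring. Expect a strong signal, take it as readiness, and go ahead in water.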